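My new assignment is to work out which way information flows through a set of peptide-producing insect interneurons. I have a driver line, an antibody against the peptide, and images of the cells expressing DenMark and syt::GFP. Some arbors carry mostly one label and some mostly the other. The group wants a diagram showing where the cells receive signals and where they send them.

Peptides and classical transmitters occupy different vesicles, often in different branches, and syt::GFP can mostly follow the dense-core vesicles that hold peptide. An arbor that looks blank in my images could therefore still transmit through small clear vesicles. Strong puncta elsewhere cannot exclude that, because they may represent only the peptide pool. My plan has to test both pools.

1. I will trace membrane-labeled single-cell clones so that overlapping neighbors cannot pass for one mixed branch.
2. In each region, I will compare nsyb::GFP with peptide staining, syt::GFP and a dendritic label. This matters most. DenMark or Dscam17.1::GFP will do, whereas GFP::shal2 can overlook thin processes.
3. I will keep separate columns for input, synaptic output and peptide release. Dendritic label with nsyb::GFP but no peptide suggests the first two, even without syt::GFP. Every marker together suggests all three. Peptide-filled varicosities without dendritic label suggest peptide release, frequently away from synapses. Dendritic label alone suggests input, but output stays unresolved until I have tried both vesicle reporters. Dim, continuous signal in primary neurites is probably cargo in transit.
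4. I will examine doubtful regions by immunogold electron microscopy of serial sections, including the stretches between varicosities. My criterion is clustered clear vesicles or a dense bar across from a postsynaptic thickening, since classic T-bars can be scarce. An active-zone reporter is a useful but unvalidated interim check.
5. Should the antibody fail there, I will express another peptide with a reliable antibody, making sure its native fibers are distinguishable. Treatment with 0.4% tannic acid for 30 minutes before fixing will capture exocytosis.

I should expect to undercount synapses, because peptide-poor profiles often go unlabeled. The reporter preferences are only inferred from staining in a single cell class, so I will let my own sections decide which arbors are mixed.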